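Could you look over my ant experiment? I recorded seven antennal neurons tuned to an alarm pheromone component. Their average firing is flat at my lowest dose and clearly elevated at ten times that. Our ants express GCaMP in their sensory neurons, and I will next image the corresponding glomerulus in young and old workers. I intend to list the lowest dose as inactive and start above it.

Calling that dose inactive could put the threshold too high. Background firing can bury a slight increase in seven cells, while a glomerulus combines dozens of axons or more per puff, sometimes enough to overcome imaging noise.

Include that dose and one lower. Draw one region around the glomerulus's terminals, average ΔF/F within each ant, and seek a concentration-dependent rise over solvent. That check matters because the supporting evidence is sparse and comes from flies.

Obtain spiking dose-response curves at both ages as well, since aging might change terminal calcium while leaving receptors untouched.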